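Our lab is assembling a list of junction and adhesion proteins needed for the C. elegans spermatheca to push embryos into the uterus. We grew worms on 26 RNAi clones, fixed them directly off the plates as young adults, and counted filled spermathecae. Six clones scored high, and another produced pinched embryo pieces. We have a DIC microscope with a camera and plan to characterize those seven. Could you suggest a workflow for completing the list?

Keep all seven, and book camera time for the other nineteen as well. Their counts came from moving animals, and a knockdown that looks normal that way can fail most of its transits when the worm cannot move. One possible reason is that body wall contractions assist a weak spermatheca. Filming only your hits would never uncover such genes.

First, verify the counts against empty vector and plc-1 RNAi, which should fill almost every spermatheca. Then order the nineteen so that paralogs and pathway partners of your seven come first. Each remains unresolved until filmed.

Next, practice immobilizing live control young adults with 0.05 µm polystyrene beads on 5% agarose until nearly every transit succeeds. Mount the knockdowns identically. Take one DIC frame each second, stopping at exit or after 30 minutes. Aim for the first ovulation, and accept nothing later than the third.

Decide the lowest failure rate, p, that matters to you. The probability that n worms show no failure is (1 − p)^n, so five worms overlook a 60% defect about 1% of the time, whereas a 20% defect needs fourteen to get below 5%. Bring any group with an abnormality up to at least ten.

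For every movie, note whether the embryo exits, stays behind a shut valve, slips back into the gonad arm, or remains despite an open valve. The last three are failures and must stay in the analysis. Measure entry (start to distal neck closure), dwell (neck closure to valve opening, possibly negative), and exit (valve opening to closure behind the embryo).

Finally, test failures against controls with Fisher's exact test and compare the intervals. Remove a gene only if counts and movies are both unremarkable, remembering that RNAi can be partial.

Present the two assays together, since high occupancy can mean slow but successful passage. How often counts miss genes is unknown, and the mount itself could contribute, so specify when a defect appeared only under immobilization.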